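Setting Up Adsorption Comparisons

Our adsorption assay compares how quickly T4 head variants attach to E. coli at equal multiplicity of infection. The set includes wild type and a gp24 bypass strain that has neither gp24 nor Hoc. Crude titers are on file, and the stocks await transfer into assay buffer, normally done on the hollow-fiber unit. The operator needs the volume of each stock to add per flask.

Multiplicity depends on phage that remain infectious. Hollow-fiber processing can inactivate T4 lacking both gp24 and Hoc, although Hoc alone seems dispensable.

1. Exchange this strain by gravity size exclusion, collecting the void-volume peak, to avoid pumping.
2. Retiter, then add volume = (multiplicity × cell number)/titer. Assuming wild-type recovery risks underdosing.
3. Allow pumping only after repeated pilots beside wild type and an unpumped control show adequate recovery, calculated as final titer × volume over starting titer × volume. Evidence is scant, and titer alone hides losses.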